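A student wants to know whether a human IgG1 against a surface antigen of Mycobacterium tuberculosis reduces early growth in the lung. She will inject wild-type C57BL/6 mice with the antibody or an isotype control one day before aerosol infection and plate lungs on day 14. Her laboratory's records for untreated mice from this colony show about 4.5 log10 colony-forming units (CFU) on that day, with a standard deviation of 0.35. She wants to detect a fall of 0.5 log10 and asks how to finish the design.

The usual approach is a two-week harvest, which can fall short in mice with humanized Fcγ receptors. Their untreated lung burdens can lag at that time, so about day 21, with a second dose midway, suits them better.

To see why the baseline matters, let C be the control mean, L the detection limit and d the true reduction, all in log10 CFU. Treated lungs average C − d, but plates cannot resolve anything below L. The visible reduction therefore cannot exceed C − L, and anything that lowers C shrinks that room.

These mice are wild-type, so the humanized lag does not apply. Treated lungs should average 4.5 − 0.5 = 4.0 log10 CFU, far above ordinary plating limits. Day 14 stands.

With n mice per group, the difference between means has standard error SD × √(2/n). For 80% power at a two-sided 5% level, d must span 2.8 standard errors. Rearranging gives n ≈ 16 × (SD/d)² = 16 × (0.35/0.5)², or about eight. She should use at least eight per group and compare log counts as usual.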